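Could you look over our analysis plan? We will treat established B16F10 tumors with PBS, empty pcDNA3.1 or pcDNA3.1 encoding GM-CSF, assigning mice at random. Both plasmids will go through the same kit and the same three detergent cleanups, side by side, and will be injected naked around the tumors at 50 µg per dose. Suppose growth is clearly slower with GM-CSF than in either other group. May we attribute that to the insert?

Yes, that would be the right conclusion.

I would hesitate if saline were your only reference, or if the two plasmids were purified differently. Straight from the EndoFree kit, pcDNA3.1 with no insert restrains established B16F10 tumors despite passing an endotoxin test at less than 0.1 EU/ml. A construct can therefore look effective against PBS while adding nothing to its vector. That situation calls for a matched empty control and for Triton X-114 extraction, which yields vector with little background activity.

Your two DNA groups already share a backbone, a purification and a dose. Any contribution from the vector or from material accompanying it is represented in the control, so you can interpret the difference without settling where background activity comes from.

1. Make GM-CSF versus empty vector the primary comparison.
2. Analyze the growth curves with a model that allows for repeated measurements on each mouse.
3. Give the effect size and confidence interval, showing PBS as a baseline.

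If the curves separate as you describe, report an antitumor effect of the GM-CSF insert.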